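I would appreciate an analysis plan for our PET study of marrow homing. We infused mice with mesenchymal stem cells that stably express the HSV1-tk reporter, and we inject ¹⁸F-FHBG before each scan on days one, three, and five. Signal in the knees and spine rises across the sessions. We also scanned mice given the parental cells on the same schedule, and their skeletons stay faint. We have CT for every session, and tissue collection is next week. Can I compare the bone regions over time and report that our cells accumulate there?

Yes, an ordinary regional analysis suits these data. Rising skeletal signal is suspect when cells are preloaded with a radiometal, as with ⁸⁹Zr-oxine. Metal from dying cells then builds up in bone, and the animals need deferoxamine from before infusion onward. Your cells carry a reporter enzyme that traps fresh tracer at each session. They have no store of radiometal to release, so there is no reason to give a chelator.

1. Confirm that tracer dose, uptake time, anesthesia, and reconstruction were consistent across sessions. Fluorine-18 has a half-life of about 110 minutes, so nothing meaningful carries over between your scans.
2. Subtract the activity left in the syringe, and correct the dose and images for decay to the same time.
3. Draw knee and vertebral regions on CT, using the same rules for every mouse. Avoid spillover from the gut and bladder, which are bright as this tracer clears.
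4. Calculate %ID/g = 100 × tissue activity per gram ÷ injected activity. Here the injected dose means the tracer, so the result is not a percentage of infused cells.
5. Compare each region with the parental-cell group on the same day. Those mice provide the appropriate measure of nonspecific uptake.
6. Plot each animal's time course, and use an analysis that accounts for repeated measurements. Treat the mouse as the experimental unit, since its two knees are not independent.
7. At tissue collection, confirm donor cells in the marrow by donor-specific qPCR or histology.

If uptake climbs above the parental background and the tissue results agree, report accumulation of reporter-expressing cells at those sites. The images alone cannot separate continued arrival from local division or increased expression per cell, so word the conclusion accordingly.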